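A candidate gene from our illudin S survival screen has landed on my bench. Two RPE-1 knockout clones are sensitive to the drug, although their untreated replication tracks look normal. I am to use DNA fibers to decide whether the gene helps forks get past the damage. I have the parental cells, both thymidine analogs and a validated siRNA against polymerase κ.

A false negative is my main worry. This compound needs reductive activation, and forks go on slowing for hours after it is removed. If I start the second pulse right at washout, a real tolerance defect could pass for normal. Waiting is therefore worth more to me than having the colors touch.

I will give 25 µM CldU for 30 minutes before any drug, wash, and apply 50 ng/ml illudin S for an hour. After another wash come three hours in plain growth medium, then 250 µM IdU for 30 minutes, cold PBS and harvest.

Tracks laid down so far apart in time cannot be assigned to one fork, so each dish gets a single ratio, median IdU length over median CldU length. Vehicle dishes for every genotype follow the same clock and should read about one. Treated parental cells might too, which makes polymerase κ depletion my check on drug activity.

Three hours is not an established optimum. I will first try zero, one and three hours, keeping the shortest wait that clearly distinguishes depleted from parental cells.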